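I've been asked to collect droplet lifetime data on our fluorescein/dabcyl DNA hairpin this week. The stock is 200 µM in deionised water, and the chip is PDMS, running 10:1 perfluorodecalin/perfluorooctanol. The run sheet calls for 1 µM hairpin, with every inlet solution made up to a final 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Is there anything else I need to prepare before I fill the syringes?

The water in the stock tube deserves a moment's thought. This hairpin's decay becomes distorted when it sits at low salt in perfluorodecalin/perfluorooctanol droplets. A cuvette would give me no warning, because there the decay is the same at low salt and at 150 mM NaCl. I would have a problem if I carried over a low-salt cuvette buffer, or let a salt-free stream dilute the sample on the chip.

Neither applies to my run. The sheet specifies final concentrations, so the water that comes with the DNA is already accounted for. Every inlet holds 150 mM NaCl, and merging them in any ratio still gives 150 mM. At that level, the hairpin's droplet decay matches its cuvette decay. Exchanging the stock into another buffer would cost time and DNA without changing what reaches the droplets.

For 1 mL of sample, I need 5 µL of stock, the buffer components and water to volume. I'll leave the stock as it is, let the diluted sample equilibrate, and run the sheet as written.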